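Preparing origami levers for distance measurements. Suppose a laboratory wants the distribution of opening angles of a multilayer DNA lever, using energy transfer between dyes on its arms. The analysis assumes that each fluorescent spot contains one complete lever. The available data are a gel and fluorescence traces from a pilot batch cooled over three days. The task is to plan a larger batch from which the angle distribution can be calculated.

Reliable angles require monomers, so settle the anneal first. Levers may fold within 1–4 hours in a narrow window, and longer warmth appears mainly to create multimers, whose combined signals distort the distribution. Denature at 67 °C, then record 350 nm scattering while cooling 1 °C every 30 minutes. Large rises identify the window, and plateau times set the dwells. Fold the batch with 15 minutes at 67 °C, those steps, and rapid cooling to 4 °C. Because evidence is limited, verify monomers by gel and imaging before calculating angles.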